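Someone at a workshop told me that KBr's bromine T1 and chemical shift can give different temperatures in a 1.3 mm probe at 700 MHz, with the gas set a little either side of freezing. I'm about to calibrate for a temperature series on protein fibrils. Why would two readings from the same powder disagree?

The cause is unknown. T1 changes little near 300 K, possibly magnifying small errors, although a constant percentage error would barely alter the span. Local referencing, drift or equilibration problems are also candidates. The gap can reach about 10 K, and T1's span can be half again the shift's while matching the set points.

Labs' results differ, so measure both yourself, comparing absolute temperatures and spans separately. If they conflict, run neat methanol under matched conditions, work with the span it supports, and report the conflict. If no two agree, report your result's range across the scales.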